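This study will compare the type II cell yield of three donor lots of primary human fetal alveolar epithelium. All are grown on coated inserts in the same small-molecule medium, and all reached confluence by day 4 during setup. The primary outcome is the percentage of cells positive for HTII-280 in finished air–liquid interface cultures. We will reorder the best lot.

Lifting at closure could make a good lot look poor, because type II cells mostly accumulate later and favor submerged conditions. Each lot will instead remain covered until its percentage (100 × HTII-280+ cells / total nuclei) stops climbing, which we expect between days 7 and 14. Submerged pilot inserts fixed on days 3, 7, 14, and 21 will locate that point. Lots will be ranked after ten further days in air, allowing junctions and surfactant production to mature. As this timing is provisional, we will include early-lifted and unlifted controls of matching age.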